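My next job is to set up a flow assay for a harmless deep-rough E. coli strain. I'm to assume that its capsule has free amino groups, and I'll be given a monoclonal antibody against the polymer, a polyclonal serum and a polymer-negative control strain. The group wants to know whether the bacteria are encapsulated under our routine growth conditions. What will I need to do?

My instinct is to avoid aldehydes, but that backfires in deep-rough Shigella sonnei ΔgalU. Its amino-bearing capsule stains faintly and unreliably on live cells, whereas prior fixation gives bright, specific staining with polyclonal Phase I antiserum. So a dim live result here wouldn't convince me that capsule was absent.

That benefit isn't established for E. coli or for monoclonals, though the resemblance makes fixing first my starting point. I'll harvest at OD600 0.5 and go directly to 2 × 10^7 CFU/mL in 0.5% formalin in PBS, shaking overnight at room temperature. Washing waits until morning. Then I'll give titrated primary an hour at 4°C, wash in PBS with 1% BSA, and give secondary an hour on ice. After another wash and 20 minutes on ice in 4% formalin, I'll read mean fluorescence above secondary alone.

The negative strain and an unrelated serum will check specificity. Formalin could destroy the monoclonal's single epitope, so I'll test that antibody separately and build the assay first around fixed cells and the polyclonal serum.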